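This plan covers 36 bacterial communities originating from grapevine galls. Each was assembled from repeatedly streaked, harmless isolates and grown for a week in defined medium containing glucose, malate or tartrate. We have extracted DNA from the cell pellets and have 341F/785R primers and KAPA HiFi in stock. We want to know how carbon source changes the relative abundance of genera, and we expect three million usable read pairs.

Standard 341F/785R amplification with KAPA HiFi is the natural first choice, and it is right here.

It would fall short if the DNA came directly from gall tissue, where chloroplast templates take most of the reads. That calls for a reverse primer mismatching chloroplast at its 3′ tip, with either a terminal phosphorothioate bond or non-proofreading Taq so that the mismatch is not edited away. Labs differ in their success with that design, so it needs its own pilot. Our pellets, however, come from purified isolates in defined medium and contain no plant organelles. Changing the primer would gain nothing and could exclude some bacteria.

We will therefore prepare ordinary libraries, including extraction blanks and a mock community. For 30,000 reads per community and a pooling margin of 1.5, we need 36 × 30,000 × 1.5 = 1.62 million pairs, which leaves room for controls. We will trim primers, denoise, merge pairs, remove chimeras and check assignments against our isolate records. Finally, we will compare genus composition among carbon sources using Bray–Curtis distances and PERMANOVA.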